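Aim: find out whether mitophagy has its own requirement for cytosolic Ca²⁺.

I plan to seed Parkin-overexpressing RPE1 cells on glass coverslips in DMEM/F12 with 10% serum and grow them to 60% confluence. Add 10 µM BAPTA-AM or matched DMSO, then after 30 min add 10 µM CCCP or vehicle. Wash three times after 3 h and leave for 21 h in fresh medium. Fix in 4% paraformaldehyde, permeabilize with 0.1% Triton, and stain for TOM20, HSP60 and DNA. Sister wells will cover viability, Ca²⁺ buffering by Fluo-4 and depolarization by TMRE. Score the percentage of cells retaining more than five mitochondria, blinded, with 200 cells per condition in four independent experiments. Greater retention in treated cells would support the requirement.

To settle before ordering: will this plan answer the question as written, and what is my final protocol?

Suppose the chelated cells keep their mitochondria, and let's work out what could have caused it. Loss of TOM20 alone can reflect proteasomal degradation, but HSP60 gives us a matrix marker. Serum can hydrolyse BAPTA-AM and bind CCCP, and mitochondria can repolarize after washout, but Fluo-4, TMRE and clearance in the control cells will show whether the treatments worked. The viability wells cover outright toxicity.

Using BAPTA as a clean calcium test assumes that cells tolerate its other actions. It accumulates inside them, binds other metals and can inhibit glycolysis independently of calcium. Respiring cells may compensate, but ours have just been uncoupled and depend on glycolysis for ATP. The combination could starve PINK1 synthesis, ubiquitination and autophagosome formation while leaving cells alive. Fluo-4 and TMRE would both look exactly as we hoped, and mitochondria would remain for the wrong reason.

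Even a true calcium effect leaves the question of whether the requirement is mitophagy's own. Clearance at 24 hours needs the general machinery for building autophagosomes and fusing them with lysosomes, and calcium chelation can inhibit that machinery whatever the cargo. Counting surviving mitochondria cannot distinguish this from a block in recognizing damaged ones.

I am fairly confident that the plan as written risks a misleading positive, so the final protocol should keep your steps and add two things. First, include a matched arm with a BAPTA-AM analogue of very low calcium affinity, such as the tetrafluoro derivative, confirming with Fluo-4 that it does not buffer. Similar retention there would point to a calcium-independent effect. Second, run a stage comparison under the same treatments, scoring Parkin recruitment and mitochondrial phospho-ubiquitin during the CCCP pulse alongside Torin-induced LC3 flux, with and without bafilomycin, in sister wells. We can support a separate requirement if only the true chelator blocks mitochondrial marking, or blocks clearance while sparing general flux. If marking is intact and general flux fails, a separate requirement remains unshown.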